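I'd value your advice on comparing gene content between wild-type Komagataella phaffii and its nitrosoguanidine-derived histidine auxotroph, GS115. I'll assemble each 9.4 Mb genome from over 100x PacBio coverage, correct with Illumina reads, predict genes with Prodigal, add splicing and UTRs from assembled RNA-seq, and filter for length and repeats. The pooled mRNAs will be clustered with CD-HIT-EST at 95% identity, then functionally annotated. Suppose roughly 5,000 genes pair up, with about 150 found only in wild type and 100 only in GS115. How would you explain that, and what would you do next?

I start from the pedigree. Nitrosoguanidine mainly causes point mutations, so GS115 has no plausible way to gain 100 genes. A deletion or lost plasmid could remove some, but those losses would cluster and would hardly explain 150. Assembly gaps should also be few at this coverage.

Could shared genes simply fail to pair? Their DNA should be far above 95% identical, but you are clustering transcript models. Prodigal is a prokaryotic predictor that ignores introns, and RNA-seq will add different UTRs, splice forms and fused neighbours in each strain. CD-HIT-EST normally calculates identity across the whole shorter sequence, so simple truncation is tolerated, but staggered ends or retained introns can separate identical genes. Filtering can also remove just one partner. Errors in only 2–3% of models would explain your counts.

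I would read nearly all 250 as annotation and clustering artefacts. Next, I would align the assemblies and search each unpaired coding sequence against the other genome, expecting an essentially identical copy at the same locus. I would accept absence only with missing raw-read coverage and, for deletions, junction-spanning reads. Then I would transfer one eukaryotic annotation between strains and call variants, using the HIS4 mutation as a positive control.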